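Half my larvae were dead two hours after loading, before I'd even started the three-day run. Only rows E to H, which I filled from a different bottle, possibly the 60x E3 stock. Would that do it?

Yes, easily. Undiluted 60x E3 contains about 300 mM sodium chloride plus other salts, making it more than twice as concentrated as a larva's body fluids. That can kill within two hours, and deaths confined to those rows point squarely at the bottle.

To confirm, measure the conductivity of the bottle or liquid pooled from those wells. Normal E3 reads somewhat under 1 mS/cm, whereas the stock will read tens of mS/cm or go off scale. Without a meter, dry a drop beside one of known 1x, and the stock will leave a much heavier salt crust. If it proves to be 1x, suspect bleach or detergent contamination and discard it.

Euthanize any survivors in rows E to H, since their behavior won't be reliable even if they recover. Rows A to D should be fine if they're swimming normally and received nothing from that bottle. You can run them alone if they still cover all your groups with enough fish, or refill the design with spare siblings, ideally mixing everyone across a fresh plate. Otherwise, restart with a new clutch.

Make fresh 1x using 16.7 ml of stock brought up to a liter with purified water, and fill the whole plate from that one bottle. Mark the concentrate with colored tape and store it away from the loading bench.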